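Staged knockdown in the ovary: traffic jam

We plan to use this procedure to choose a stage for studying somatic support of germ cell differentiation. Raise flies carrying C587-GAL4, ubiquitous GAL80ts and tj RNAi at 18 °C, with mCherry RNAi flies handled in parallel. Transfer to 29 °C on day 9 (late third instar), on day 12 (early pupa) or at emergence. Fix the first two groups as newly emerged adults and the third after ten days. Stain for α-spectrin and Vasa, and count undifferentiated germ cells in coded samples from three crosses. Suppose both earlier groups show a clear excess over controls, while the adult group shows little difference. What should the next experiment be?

Let's draw the three periods of knockdown on a timeline. Development at 18 °C takes roughly twice as long as at 25 °C, so days 9 and 12 fit the stated stages. Both early groups then stay warm until emergence, which means they share most of pupal life. Since the day 12 shift gives a clear excess, knockdown starting in the pupa is enough. The day 9 result doesn't establish an additional larval requirement.

We should ask whether the adult group is negative merely because knockdown was slow or weak. Relief of GAL80ts and loss of Tj might take a few days, but C587 is active in adult escort cells, and ten days leaves about a week for undifferentiated cells to accumulate. The pupal shift works with only about four days of induction. Insufficient time is therefore unlikely, although we would want Tj staining before calling the gene dispensable in adults.

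We might also worry that heat or ovarian immaturity raises the count in newly emerged flies. Our mCherry controls share the temperature history and age, so neither readily explains an excess over them. The evidence favours the pupal period, when escort cells and the germarium are being organized.

Next we should use the early pupal shift and ask how somatic support fails. We can collect white prepupae to tighten staging, shift at the age matching day 12, and fix at mid-pupa, late pupa and emergence alongside controls. We would stain for Tj, including the adult-shift group, and label escort cell membranes to see whether the cells are missing or fail to wrap germ cells. Adding pMad and a bam reporter to α-spectrin and Vasa will tell us whether the extra cells are stem-like because BMP signalling has spread, or are stalled as cystoblasts.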